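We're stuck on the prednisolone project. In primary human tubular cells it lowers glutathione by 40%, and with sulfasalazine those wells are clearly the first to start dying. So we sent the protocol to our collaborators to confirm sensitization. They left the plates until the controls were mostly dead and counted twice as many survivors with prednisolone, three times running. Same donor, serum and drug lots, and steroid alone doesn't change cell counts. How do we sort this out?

You could both be right, because you scored when death starts and they scored who is left at the end. My best bet is that the survival curves cross. When cystine import is blocked, as with sulfasalazine, glucocorticoids can hasten early death by lowering glutathione, yet protect later, probably by raising ferritin and limiting the ferrous iron that drives lipid peroxidation.

I'd consider these explanations, in order:

- The cells adapt or respond differently. Iron restriction may overtake glutathione loss, though that is uncertain for prednisolone in primary cells. These cultures are also mixed, so protection may develop in only some cells. Expect earlier death with steroid, then controls overtaking.
- Death spreads less with steroid. Ferroptosis can propagate between neighbors, so controls might start later and then collapse in a wave. Time-lapse would show spreading patches in controls and scattered deaths with prednisolone.
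- The late count misleads. Steroid-treated cells may stay attached better, even when dead. Ask whether they washed first and how they defined a survivor.

Run the same time course in both labs, with vehicle, prednisolone, sulfasalazine and the combination at your current doses. Match confluence, pretreatment and feeding, and add 1 µM ferrostatin-1 to a second set of both sulfasalazine groups. Image with SYTOX Green every two to four hours, without washing, through to their endpoint. Plot live cells as a fraction of each well's starting count, and agree on early and late comparison times beforehand. Without live imaging, use sister plates stained with Hoechst and PI at five or six times.

If the curves cross in both labs, the disagreement is resolved. Wash out the drugs and allow a week of regrowth to see whether the extra survivors are viable, then test whether 1 µM mifepristone blocks either phase, which would implicate the glucocorticoid receptor. Measure glutathione, ferritin heavy chain and labile iron (FerroOrange) in all four groups at both times. Ferritin can rise before protection appears, so test its role by knockdown. If the labs still differ at matched times, exchange seeded plates and compare density and sulfasalazine preparation.

Ask for their raw counts and any early images now, since 2% versus 1% surviving means much less than 30% versus 15%. For the moment, I'd describe your result as earlier onset of death.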